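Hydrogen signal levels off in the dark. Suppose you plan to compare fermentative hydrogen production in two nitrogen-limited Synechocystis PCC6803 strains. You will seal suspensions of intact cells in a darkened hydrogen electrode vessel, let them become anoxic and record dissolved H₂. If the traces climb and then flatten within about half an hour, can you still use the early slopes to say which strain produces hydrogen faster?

Yes. An early plateau calls for a change in preparation when cleared Synechocystis extract is reducing benzyl viologen under a few percent hydrogen. That reaction stalls after roughly 30 minutes even without air, and anoxic desalting plus 2.5 mM reduced glutathione prolongs it.

Your cells are intact, and the electrode senses hydrogen directly. There is no extract to desalt and no dye to be reoxidized. Hox works in both directions, so net production is expected to slow as hydrogen accumulates in a closed vessel.

Make the usual checks. Calibrate at the assay temperature with known dilutions of hydrogen-saturated medium, and use a cell-free run to measure drift and hydrogen loss. Remove bubbles, and keep stirring, cell density and dark incubation the same for both strains. Fit the early linear rise after oxygen has gone, correct for the background and divide by chlorophyll content. Repeat with independent cultures.

Leave the protocol as it is, and compare the strains by those initial net production rates.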